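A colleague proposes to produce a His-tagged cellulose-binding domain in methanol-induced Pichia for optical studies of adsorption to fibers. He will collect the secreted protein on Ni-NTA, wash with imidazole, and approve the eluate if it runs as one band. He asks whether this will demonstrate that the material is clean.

One band cannot exclude pigment. Pichia nanobodies can stay yellow through imidazole, salt and Triton X-100 washes, while LDAO detergent decolorizes them. Whether this domain behaves likewise needs checking.

He should scan concentrated eluate at 350–500 nm and keep his plan if nothing absorbs. Otherwise, he should wash half the loaded resin with 20 column volumes of 1% LDAO and half with buffer, rinse each with 30 of buffer, and elute identically. He should adopt LDAO if color disappears while gel-judged recovery and cellulose binding hold, and otherwise switch separations.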